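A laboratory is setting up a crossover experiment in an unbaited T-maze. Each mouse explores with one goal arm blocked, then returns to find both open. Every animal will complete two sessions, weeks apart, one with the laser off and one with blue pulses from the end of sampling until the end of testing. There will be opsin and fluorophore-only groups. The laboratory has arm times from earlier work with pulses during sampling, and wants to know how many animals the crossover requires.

Begin with how the score arises. A mouse spends time N in the novel arm and F in the familiar arm, giving P = 100 × N/(N + F). Indifference gives 50. To score higher on average, mice must both remember the familiar arm and act on their curiosity.

Write the undisturbed control mean as 50 + A. Let r be the fraction of A that survives the light itself, so that controls average C = 50 + r × A.

Pulses during sampling end before scoring starts, and r can stay near 1. Pulses through the delay and test may compete with exploration, and r can approach 0 without any opsin or appreciable heating. Borrowing the earlier mean wrongly assumes that r must be the same for both schedules.

If neural stimulation removes a fraction f of the remaining preference, the opsin-specific effect is D = f × (C − 50).

In a crossover, D is estimated by comparing the off-minus-on change between groups. With S as the standard deviation of those changes, 80% power at a two-sided 5% level requires about 16 × S²/D² mice per group. For illustration, take S = 15 and f = 1. Then C = 65 requires 16 mice, C = 55 requires 144, and C = 50 leaves nothing to detect. Pairing cannot rescue this, because both groups would decline equally.

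The procedure follows from these relations.

1. Assume C is 50–55 until you have measured it.
2. Cover the implant and connector, and habituate mice to flashes outside the maze. Neither is a proven cure.
3. Pilot tethered, opsin-free mice with the laser off, on during sampling, and on during delay and test. This check matters because evidence for the loss is sparse, and distraction is only its suspected cause.
4. Calculate numbers from the third condition if it clearly exceeds 50. Otherwise, consider rewarded alternation, which measures a somewhat different process.
5. In the final data, compare controls with 50 under each schedule first. Both groups scoring at chance under light says nothing about retrieval.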